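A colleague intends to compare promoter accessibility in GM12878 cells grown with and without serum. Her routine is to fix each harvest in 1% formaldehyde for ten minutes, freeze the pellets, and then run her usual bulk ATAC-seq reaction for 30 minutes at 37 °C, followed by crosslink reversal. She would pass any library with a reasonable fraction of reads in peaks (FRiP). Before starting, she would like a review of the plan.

The change that matters is to tagment at 55 °C. Her 37 °C setting suits native nuclei, where extra heat lowers transcription start site (TSS) enrichment. In lightly fixed GM12878 cells the effect runs the other way, and 55 °C raises enrichment about 1.5-fold. Her acceptance rule would hide the lost signal, because FRiP barely moves with temperature in fixed nuclei.

The revised procedure is as follows.

1. Keep the ten-minute fixation at room temperature, quench with 0.125 M glycine, and wash before freezing.
2. Lyse thawed cells for 3 minutes on ice in resuspension buffer containing 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20. Wash the nuclei.
3. Take about 20,000 nuclei in 6.6 µl PBS/0.04% BSA. Add 10 µl 2X Omni or Nextera buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5.
4. Incubate for 30 minutes at 55 °C.
5. Reverse the crosslinks with 60 µl Buffer EB containing 0.067% SDS and 1.33 mg/ml proteinase K, shaking at 1,000 rpm for 15 hours at 65 °C.
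6. Purify on a column, amplify for around 10 cycles with real-time monitoring, and size-select with 0.4X then 1.5X AMPure beads.
7. Assess TSS enrichment, FRiP and mitochondrial fraction together.

She should expect promoter signal to remain below that of unfixed cells, since the heat restores only part of what fixation removes. Coverage also tilts slightly from enhancers toward promoters, which suits her question. Mitochondrial reads go up. Should they become excessive, the first thing to try is a wash of the nuclei between steps 4 and 5, though that remedy is untested.

The gain holds across several buffers and Tn5 sources, so she has no need for a pilot. She should run both the serum-fed and the starved samples at 55 °C.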